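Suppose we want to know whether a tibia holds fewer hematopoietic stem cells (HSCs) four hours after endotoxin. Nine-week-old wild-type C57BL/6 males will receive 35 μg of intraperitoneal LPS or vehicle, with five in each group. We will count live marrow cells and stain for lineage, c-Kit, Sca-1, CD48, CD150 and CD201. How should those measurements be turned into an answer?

Most people would first count only the CD201⁺ cells in the HSC gate, reasoning that inflammation can put Sca-1 on progenitors and an extra marker should keep them out. To see what that count measures, build it from its parts.

1. Let M be the live cells per tibia, and f the fraction that are Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺. The conventional count is N = M × f.

2. Let p be the fraction of those cells above the CD201 threshold. The stricter count is S = N × p.

3. Divide treated by vehicle values. This gives S(LPS)/S(vehicle) = [N(LPS)/N(vehicle)] × [p(LPS)/p(vehicle)]. The stricter count therefore multiplies a change in population size by a change in staining.

4. Insert what is known for these mice at this dose and hour. N is stable, so the first factor is about one. CD201 falls markedly, so the second is well below one. S drops because p drops, and S alone cannot tell you whether any HSC has gone.

5. Consider replacing Sca-1 with CD201. The parent population changes, but cells must still cross the CD201 threshold, so this count may fall too.

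6. Ask what the algebra leaves open. Most likely the same HSCs reduce their CD201. However, departure of CD201⁺ HSCs, balanced by CD201⁻ progenitors acquiring Sca-1, could give identical values of N and p. The argument thus justifies showing the factors separately, without establishing which gate is more accurate. Functional HSC numbers require transplantation.

The procedure follows directly. Apply the same conventional gate to live single cells from every mouse, and calculate N. Set a common CD201 threshold with a fluorescence-minus-one control, and obtain 100 × p, S and median CD201 intensity within the gate. Compare N between groups as the phenotypic HSC count, and present the three CD201 measurements beside it.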